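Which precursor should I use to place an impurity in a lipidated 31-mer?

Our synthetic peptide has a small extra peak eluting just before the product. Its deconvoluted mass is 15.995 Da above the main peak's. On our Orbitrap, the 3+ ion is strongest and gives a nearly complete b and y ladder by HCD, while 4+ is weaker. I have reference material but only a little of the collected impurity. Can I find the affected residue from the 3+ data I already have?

Yes, use your 3+ data.

A good ladder can be misleading when you are locating a D-residue. An epimer has the same fragment masses as the all-L peptide, so the site has to be inferred from small intensity changes. Those can appear in the y²⁺ ions from 4+ and be missing from 3+, however well it fragments.

Your impurity, however, is heavier by 15.995 Da, the mass of one oxygen atom. Every fragment that retains that oxygen carries a mass label, whichever precursor it came from. Ordinary modification mapping applies, and coverage is the right reason to choose a charge.

1. Confirm that the impurity spectra come from its own chromatographic peak and that the isolation window excludes unmodified peptide. Oxidation in the source would appear at the parent's retention time.

2. Calculate the expected b and y ions, including the lipid, both with and without the extra oxygen. The m/z shift is 15.995 divided by the fragment charge.

3. Match peaks within about 10 ppm and check their charges from the isotope spacing. Use the reference spectrum to rule out coincidental matches.

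4. Follow the b series. If b(k − 1) is unshifted and b(k) is shifted, residue k carries the oxygen.

5. Check from the other end. For your 31-mer, y(31 − k) should be unshifted and y(32 − k) shifted.

6. See whether the answer makes chemical sense. Methionine and tryptophan are common sites, and methionine sulfoxide often shows a neutral loss of about 64 Da.

If shifted and unshifted versions of a fragment both appear, consider a mixture of oxidation sites. If a gap in the ladder spans the transition, report that interval, or try another energy or charge to fill it. With the bracketing ions present, you need not spend any more sample.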